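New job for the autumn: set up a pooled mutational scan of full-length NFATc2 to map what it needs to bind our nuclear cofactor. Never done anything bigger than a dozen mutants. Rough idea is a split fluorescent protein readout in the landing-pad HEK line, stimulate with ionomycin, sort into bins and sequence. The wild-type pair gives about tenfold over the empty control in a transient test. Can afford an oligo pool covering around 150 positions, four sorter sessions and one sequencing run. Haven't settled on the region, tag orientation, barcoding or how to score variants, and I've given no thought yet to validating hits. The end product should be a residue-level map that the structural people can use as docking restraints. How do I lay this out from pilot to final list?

1. Pilot the tags. Test all eight fusion pairings, then integrate the best with a linked expression marker, ideally fused to NFATc2. Try 1 µM ionomycin for 2 to 6 hours, with cyclosporin A as a control. Complementation is essentially irreversible, so use inducible expression if background builds.
2. Choose 150 positions using truncations, conservation and AlphaFold, keeping the protein full length. Avoid calcineurin docking and localisation motifs, which affect nuclear entry.
3. Order all substitutions (2,850 variants), plus synonymous and stop controls. Use two or three tiles and sequence them directly. Barcodes only pay if positions are widely scattered.
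4. Spend the first sort on a mock library of wild type and weak and dead controls. Proceed only if they separate.
5. Use two sorts for independently integrated replicates, keeping one spare. Aim for 100 integrants and 500 sorted cells per variant, across four expression-gated bins.
6. Sequence everything together. Score by mean bin, weighted by cell numbers and scaled between null and synonymous controls, then take each position's median, excluding proline.
7. Retest about 20 hits individually for abundance, nuclear entry and co-IP, adding DNA binding as a folding check where relevant. Even distant substitutions could reduce binding by raising NFATc2's inhibitory phosphorylation, so blot for that after ionomycin. Also put each hit into constitutively active NFATc2 (regulatory serines changed to alanine) and compare with that background alone. If a hit raises phosphorylation and regains full binding there, it probably acts through regulation, so leave it out of the restraints.
8. Hand over validated, exposed, clustered residues that matter on both backgrounds as ambiguous restraints, listing regulatory, buried, tolerant and untested positions separately.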